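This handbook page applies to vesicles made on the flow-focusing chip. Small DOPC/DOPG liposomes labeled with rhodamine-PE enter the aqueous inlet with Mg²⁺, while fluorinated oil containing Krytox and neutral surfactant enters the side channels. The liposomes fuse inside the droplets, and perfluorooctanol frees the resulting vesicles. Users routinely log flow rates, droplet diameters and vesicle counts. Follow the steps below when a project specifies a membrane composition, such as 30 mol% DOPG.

1. Fix the flow settings and confirm efficient fusion, because leftover small liposomes would distort the lipid analysis.
2. Analyze the inlet suspension and released vesicles by LC-MS with internal standards. The inlet recipe does not define the product, because fusion and release favor DOPG and leave a more negative membrane.
3. Divide each lipid's outlet signal by its inlet signal, and scale so that DOPG equals 1. Roughly one third is a first guess for DOPC and dye. It comes from one homogenized formulation, so the chip needs its own values.
4. Divide each desired fraction by that retention, then normalize the total to 100%. This step compensates for the unequal losses. With the first guess, a 30% target requires 12.5% DOPG at the inlet.
5. Run a leaner and a richer feed too, and count vesicles. Retention may change with composition, and lowering DOPG can reduce yield.
6. Approve a recipe only after assaying its product, since the calculation is an extrapolation. Repeat the calibration whenever lipids, surfactants or droplet size change.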